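# Check each ligand before using an antibody to empty a decoy receptor

A neutralizing antibody can lower the signal from one preloaded ligand while leaving another unchanged. On plates coated with mouse FLT-1-Fc, the anti-FLT-1 antibody AF471 lowers retained VEGF-A signal but not PlGF-2 signal. In mouse eyes, anti-FLT-1 raises free VEGF-A with no detectable rise in PlGF. If you assume that an antibody releases every ligand, you could read a flat free level as "not sequestered" and miss a bound pool.

The cause is not established. The antibody may change the receptor's shape in a way that loosens only VEGF-A. Alternatively, PlGF-2 may stick to the plate or blocking protein, and PlGF may simply be scarce in the eye.

Preloading is a workable check:

1. Load replicate receptor-Fc and identically blocked Fc-only wells with 2 ng/ml ligand for two hours at room temperature.
2. Maintaining that concentration, add antibody or isotype IgG for six hours at doses bracketing tissue exposure.
3. Wash, measure retained ligand within the linear range, and subtract Fc-only signal.
4. If isotype wells show little receptor-dependent signal, fix blocking or detection. If tissue-level antibody removes most receptor-dependent signal, interpret tissue measurements. Otherwise, change methods.

This distinguishes sticking from receptor-bound resistance but cannot prove a shape change.

For the tissue measurements, confirm that each ELISA reads only free ligand. Antibody at the concentration expected in your samples should leave the standards unchanged, while excess receptor (100 ng/ml for FLT-1) should reduce them to background.

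For a resistant ligand, the first thing to try is depleting the receptor. Soluble FLT-1 knockdown or local gene deletion raises free VEGF-A in mouse eyes, but whether it uncovers a PlGF pool is not established. Measuring the complexes directly is another option.

The plate difference is known for one antibody, one immobilized receptor and two mouse ligands at one dose and time. Whether it extends to other combinations or native soluble complexes is not established.

You can skip the check if you use knockdown or deletion and confirm loss of the protein, since preformed receptor may persist. You can also skip it if you only want to know whether the antibody changes free ligand levels.

Otherwise, decide ligand by ligand. If the antibody displaces most of the ligand, a rise in tissue supports sequestration, while a measurable but flat level suggests a small pool or rapid clearance. Undetectable levels call for a more sensitive assay. If displacement is weak or untested, treat a flat level as inconclusive, and deplete the receptor or measure complexes before ruling that ligand out.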